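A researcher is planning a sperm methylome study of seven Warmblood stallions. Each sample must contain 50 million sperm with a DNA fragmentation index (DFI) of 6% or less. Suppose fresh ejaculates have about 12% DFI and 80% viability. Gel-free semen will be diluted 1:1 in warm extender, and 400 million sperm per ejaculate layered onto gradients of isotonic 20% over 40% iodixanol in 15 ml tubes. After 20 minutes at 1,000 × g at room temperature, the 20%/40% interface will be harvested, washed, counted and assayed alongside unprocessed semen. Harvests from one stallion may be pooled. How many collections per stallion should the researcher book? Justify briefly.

Start with yield. Obtaining 50 million sperm from 400 million requires 12.5% recovery, which is undemanding even after washing. On numbers alone, one collection would suffice. The quality requirement is harder: going from 12% to 6% DFI means recovering fragmented sperm at slightly less than half the rate of intact ones.

Next, ask whether this gradient discriminates that well. Iodixanol at 20% and 40% has densities of roughly 1.11 and 1.21 g/ml. Most stallion sperm should pass through the first layer and stop on the second, particularly after 20 minutes at 1,000 × g. The lower layer therefore acts largely as a cushion, collecting intact and damaged cells together. DNA breaks do not themselves appreciably change buoyant density. Silica colloid selection works differently, using a gentler spin in which motile, well-formed sperm preferentially reach a pellet while poorer cells lag behind.

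Could removing dead sperm rescue the result? At 80% viability, the dead fraction might contain much of the fragmentation, but it would have to remain above the interface, and nothing ensures that with such a wide density window. The likely harvest is plentiful, with DFI still near the starting value. Pooling cannot help, because a pool has the weighted average DFI of its parts. Several harvests at 10% still give 10%.

Consequently, no number of collections can be relied upon with the protocol as written. Missing the DFI limit is a strong risk, though not a certainty. The researcher should plan on one collection per stallion using an equine silica colloid at about 300 × g, harvesting the pellet, where even 20% recovery would supply 80 million sperm. Since halving DFI is plausible but not assured with that method either, the one precaution is to split a preliminary ejaculate between the two methods and measure yield and DFI against unprocessed semen, confirming the seven bookings only once a preparation meets both limits.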